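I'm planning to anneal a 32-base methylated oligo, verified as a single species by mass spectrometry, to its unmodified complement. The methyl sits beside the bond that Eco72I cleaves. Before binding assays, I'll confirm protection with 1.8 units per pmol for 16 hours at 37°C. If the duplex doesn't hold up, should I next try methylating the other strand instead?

A faulty synthesis would be the obvious suspect, but your mass spectrum answers that.

Notice, though, that your pass criterion asks one small change to stop a reaction outright. Partial restraint is common, and hours of weak activity can add up. In flies reared at 25°C, a repressor intended to postpone gene knockdown lets enough through during development to damage the new adults. Your methyl group is a similarly incomplete brake, so you would end up rejecting good DNA.

Expect Eco72I to cut roughly half of this duplex despite the methyl's position. Swapping strands won't rescue it, since both hemimethylated forms are partly cut. Do order the methylated complement, but use it to assemble all four combinations and digest them together. The unmethylated duplex should disappear, the fully methylated one should remain almost intact, and the other two should fall between. If so, accept your preparation.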